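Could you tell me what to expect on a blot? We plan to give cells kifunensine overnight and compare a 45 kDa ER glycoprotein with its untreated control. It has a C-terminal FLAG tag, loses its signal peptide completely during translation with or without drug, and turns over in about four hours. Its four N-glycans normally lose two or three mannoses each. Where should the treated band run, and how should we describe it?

You would be assigning a chemical change from a band's position, which is risky whenever two changes can add about the same mass, because the expected one gets credit for both. That matters for overexpressed EDEM1, which stays shifted after prolonged kifunensine even with its N-glycans removed. Its slowly cleaved signal sequence is a plausible, though unproven, reason.

That rival explanation needs a pool of uncleaved protein, and yours has none under either condition. Retained mannose is therefore the leading explanation.

Four glycans keeping two or three extra mannoses, at 162 Da each, gain about 1.3–1.9 kDa. Run the samples in adjacent lanes, expect the treated band slightly higher, and describe the shift as consistent with blocked mannose trimming.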